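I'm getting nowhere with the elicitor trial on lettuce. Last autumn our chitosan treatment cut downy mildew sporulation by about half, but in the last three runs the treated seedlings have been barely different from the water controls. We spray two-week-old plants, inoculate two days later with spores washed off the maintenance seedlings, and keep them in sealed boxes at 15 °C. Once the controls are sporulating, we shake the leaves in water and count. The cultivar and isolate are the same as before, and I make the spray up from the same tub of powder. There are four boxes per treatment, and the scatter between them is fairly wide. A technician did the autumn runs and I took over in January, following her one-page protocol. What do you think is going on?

My best bet is that the chitosan isn't properly dissolved, because the trouble began at the handover and a short protocol can easily omit that knack. I'd check these in order:

1. Plain chitosan needs acid. Stir it overnight at 10 g/L in 1% acetic acid, dilute to your working strength, and slowly adjust to about pH 5.5. It precipitates above roughly 6.5, so overshooting or hard tap water can ruin it. Cloudiness, sediment or gel on a filter means lost dose.
2. Your inoculum may be heavier than hers, overwhelming partial protection. Count fresh spores and match her dose, or try 10,000 and 50,000 per mL.
3. You may be harvesting later, letting treated plants catch up. Fix the day, usually around day seven, and express counts per gram of leaf.
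4. Patchy spraying could explain the scatter too. Wet both surfaces, let them dry, and ask whether she added a wetter.

Check your spray's pH and clarity today, and ask her to talk through exactly what she did. Then compare your current preparation, a carefully dissolved batch and a matched acetate control at both spore doses, with six randomised boxes each if they fit. Rescue by the new batch points to preparation, while protection only at the low dose points to disease pressure.

If neither works, try fresh powder of the same grade, and check whether autumn's effect clearly exceeded its own scatter.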